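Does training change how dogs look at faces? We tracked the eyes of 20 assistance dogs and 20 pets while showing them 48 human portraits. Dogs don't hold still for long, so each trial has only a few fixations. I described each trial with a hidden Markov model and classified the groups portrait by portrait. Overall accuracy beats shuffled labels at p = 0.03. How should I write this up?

Writing "the groups scan faces differently" now could credit the dogs with something your random number generator did. Sparse trials can give different fits from different initializations, enough to flip significance despite pooling 48 portraits. Your shuffling never refitted anything, so it couldn't notice.

Settle on ten or more seeds first, then regenerate all the models under each, with equally many states, consistently ordered. For every seed, cross-validate each portrait, starting with just the leading principal component. Held-out dogs must contribute nothing to scaling, components or classifier, and both groups must share one scaling.

Repeat that cross-validation with roughly 2,000 shuffles, giving each dog one label across all portraits. These should score about 50%. If they score much more, suspect a leak.

Your write-up should list every seed's mean, median, shuffled baseline and p-value, and describe significance that depends on the seed as fragile. Include fixation counts and durations, which may differ regardless. The limited evidence on this problem comes from human viewers, so let your table show how much it matters in dogs.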